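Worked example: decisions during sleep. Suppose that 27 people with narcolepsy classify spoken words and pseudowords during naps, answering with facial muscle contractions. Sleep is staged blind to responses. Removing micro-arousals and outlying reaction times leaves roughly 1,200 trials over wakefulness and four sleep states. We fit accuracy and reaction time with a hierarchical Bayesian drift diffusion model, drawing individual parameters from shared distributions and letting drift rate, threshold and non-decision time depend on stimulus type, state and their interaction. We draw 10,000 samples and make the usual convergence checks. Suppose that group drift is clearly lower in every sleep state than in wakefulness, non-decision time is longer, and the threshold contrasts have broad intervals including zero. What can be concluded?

The facial response does more than report a choice, since it depends on muscles whose tone falls during sleep. Weaker contractions may be detected later, but that delay belongs mainly in non-decision time, which is free to vary. Spontaneous twitches scored as answers could lower apparent drift, although they would have to form a substantial share of responses in all four sleep states to explain the pattern, and nothing given suggests that.

The spoken stimuli can also rouse the sleeper. Blind staging and removal of micro-arousals limit this, and any remaining arousal should make sleep look more like wakefulness. Trimming slow responses would likewise tend to shrink the differences.

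The model's flexibility could fit noise, since ten conditions average only about 120 trials each, or four to five per person. Individual estimates and isolated interactions will therefore be fragile. The state contrasts, however, draw on roughly 240 trials per state on average, with partial pooling across people. Sparse information should mostly appear as broad posteriors, as it does for threshold. Overfitting is an unlikely source of clear drift reductions in all four states, even allowing for their shared waking reference.

The results support the conclusion that, on trials where these participants with narcolepsy respond, lexical evidence accumulates less efficiently during sleep and processes outside the decision take longer. The extra time cannot be divided between perception and movement. Whether response caution changes remains unresolved, because broad intervals including zero do not show that thresholds are equal.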